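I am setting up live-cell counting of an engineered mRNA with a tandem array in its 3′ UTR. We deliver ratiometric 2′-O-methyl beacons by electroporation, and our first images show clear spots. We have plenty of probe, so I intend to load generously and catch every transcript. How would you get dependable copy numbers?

Generous loading can increase the very mRNA you are counting, along with its protein, while adding nothing to detection. Titrate over 0.05-5 µM and find where the fraction of single-molecule FISH spots matched by beacons stops rising at 5 hours. Both methods see the same RNA pool, so test expression separately. Run quantitative RT-PCR and flow cytometry at your readout time and 24 hours, against probe-free electroporated cells. Keep the smallest plateau dose with unchanged expression, often 0.4-0.8 µM. Susceptibility varies and few lines have been examined, so repeat this for each line.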